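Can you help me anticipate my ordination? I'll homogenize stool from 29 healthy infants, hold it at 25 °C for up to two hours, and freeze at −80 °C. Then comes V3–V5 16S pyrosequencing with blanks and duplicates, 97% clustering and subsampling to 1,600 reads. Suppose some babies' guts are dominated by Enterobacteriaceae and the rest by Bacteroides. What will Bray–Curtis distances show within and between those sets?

Bray–Curtis responds to how many reads two samples share in the same OTUs, so abundant organisms will drive your plot. At 1,600 reads you will miss rare taxa, but they contribute little to this distance.

Growth on the bench could mimic an Enterobacteriaceae signal, since these organisms tolerate air and Bacteroides won't grow in it. However, two hours at 25 °C allows roughly one doubling at most in practice, taking a 5% population to about 10%. Creating dominance would take four or more. Bacteroides that die still supply DNA, so storage is very unlikely to manufacture or erase your split.

The distance also ignores relatedness. At 97%, Bacteroides fragilis and B. vulgatus fall into different OTUs, and Escherichia and Klebsiella can separate too. Two babies in the same set may therefore share few reads. This matters only for pairs with different dominant OTUs, and common ones should recur among 29 infants. If there were no real sets, you would see a gradient or scatter, with similar distances within and between your labels.

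Given the dominance you describe, expect large distances between sets, roughly 0.7 to 1, and smaller average distances within them, with separation probably along the first axis. Pairs sharing a dominant OTU might sit at roughly 0.2 to 0.5, while pairs with different ones can approach the between-set values, so either set may spread out or form subclusters. Duplicates should lie closest together. Colouring the points by dominant OTU will make that structure easy to read.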